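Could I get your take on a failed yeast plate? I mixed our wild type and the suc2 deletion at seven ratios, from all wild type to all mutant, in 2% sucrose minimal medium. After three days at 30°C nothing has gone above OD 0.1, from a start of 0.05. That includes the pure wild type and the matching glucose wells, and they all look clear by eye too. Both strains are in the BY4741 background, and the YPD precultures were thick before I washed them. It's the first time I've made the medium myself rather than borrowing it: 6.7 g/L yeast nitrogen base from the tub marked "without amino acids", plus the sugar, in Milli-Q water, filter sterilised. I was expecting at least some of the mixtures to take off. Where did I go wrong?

Your medium is almost certainly missing the supplements BY4741 needs. It is auxotrophic for histidine, leucine, methionine and uracil, and that nitrogen base supplies none of them, which explains why even the wild type on glucose failed.

Add histidine, methionine and uracil at 20 mg/L each and leucine at 100 mg/L from sterile stocks. A complete supplement mix also works, but avoid relying on casamino acids, which lack uracil. Check that the tub doesn't also say "without ammonium sulfate". If it does, use 1.7 g/L base plus 5 g/L ammonium sulfate.

Before repeating all seven ratios, grow both strains overnight in glucose medium with and without supplements, alongside some borrowed medium if you can. Growth only with supplements confirms the diagnosis. If only the borrowed batch works, compare recipes and try their nitrogen base.

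For the repeat, use fresh, washed precultures and keep filter sterilising the sucrose, since any hydrolysis gives the mutant free sugar. Expect the pure mutant to grow well on glucose but poorly on sucrose.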